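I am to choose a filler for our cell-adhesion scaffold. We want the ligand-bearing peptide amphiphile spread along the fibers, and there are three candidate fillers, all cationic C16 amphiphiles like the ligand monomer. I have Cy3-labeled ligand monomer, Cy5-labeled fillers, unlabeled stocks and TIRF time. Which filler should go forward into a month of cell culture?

My first instinct is to take the highest channel correlation. But in such fibers, swapping Cy3 and Cy5 shifts the correlation's mean and distribution, even at 5 mol% labeling. I would need both assignments, independently prepared several times, before trusting that order.

Unlabeled stocks offer a qualitative route. Circular dichroism near 220 nm that departs from the composition-weighted pure signals suggests mixing. So do hydrogen/deuterium exchange kinetics that converge relative to the pure fibers. I'll choose the filler from those two measurements and use the images to spot separate fibers or large blocks.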